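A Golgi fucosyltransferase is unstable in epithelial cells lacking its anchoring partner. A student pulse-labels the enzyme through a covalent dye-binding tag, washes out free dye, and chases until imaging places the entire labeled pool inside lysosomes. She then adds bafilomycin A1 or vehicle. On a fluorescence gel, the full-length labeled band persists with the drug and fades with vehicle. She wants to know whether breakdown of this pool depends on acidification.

Intact lysosomal protein changes at a rate equal to delivery minus digestion. When cargo is still upstream, prolonged bafilomycin can reduce both terms, apparently holding protein in the Golgi and making rescue ambiguous. Here, every labeled molecule had arrived before treatment, and newly made enzyme carries no dye. Delivery is therefore zero in both samples, so the band reports digestion alone. Proceed with the ordinary comparison: divide each band by its intensity at drug addition, correcting for loading. Slower loss with bafilomycin supports acidification-dependent breakdown of this pool.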